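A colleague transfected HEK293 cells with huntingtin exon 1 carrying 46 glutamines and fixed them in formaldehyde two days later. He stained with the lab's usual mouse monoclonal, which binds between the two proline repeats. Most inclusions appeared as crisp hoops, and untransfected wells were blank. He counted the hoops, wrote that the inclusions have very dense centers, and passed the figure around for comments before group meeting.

Hoops appear when an antibody binds at an inclusion's edge more than inside it. That can happen because it cannot enter, or because its particular epitope is hidden or missing there. His clone targets a segment that typically gives rim staining, yet antibodies against the neighboring proline repeats can fill such inclusions. His image therefore does not demonstrate density, and his count may be low by an unknown amount.

He should repeat the stain with a proline-repeat antibody from another species added to the same wells, keeping the untransfected control. Several clones are worth trying, as one negative is weak evidence. He should avoid retrieval, which might alter the very difference at issue.

Next he should overlay both intensity traces across each center and log every inclusion seen by either antibody as ringed, filled or unlabeled for each.

Signal inside his hoops would argue against general IgG exclusion and support different epitope availability in rim and core. Hoops with all clones would leave the cause unsettled. For the meeting, his caption should claim only rim detection of this epitope and mention that the pattern depends on the clone.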